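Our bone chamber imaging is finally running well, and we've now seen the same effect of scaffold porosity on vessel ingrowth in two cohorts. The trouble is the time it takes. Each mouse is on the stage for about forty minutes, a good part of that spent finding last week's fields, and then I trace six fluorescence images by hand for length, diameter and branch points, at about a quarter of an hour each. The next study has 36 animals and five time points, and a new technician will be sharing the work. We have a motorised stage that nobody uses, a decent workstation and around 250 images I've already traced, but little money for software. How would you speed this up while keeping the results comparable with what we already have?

I'd automate the tracing first, since 1,080 images would take about 270 hours by hand. Your 250 traced images are a good training set for a free U-Net segmenter such as nnU-Net, provided the tracings can be converted to vessel masks and you have a suitable GPU. If they're only centrelines, or you lack a GPU, train ilastik on a few representative images and keep the tracings for validation. Fiji can then batch the measurements with AnalyzeSkeleton and Local Thickness.

Hold back about 50 images, split by animal and covering all porosities and time points. Compare automated and manual values with Bland-Altman plots, watching for bias that changes with porosity or vessel density. Branch points usually agree least well, so prune short spurs and allow a few minutes of blinded correction per image. Zoom in on the widest vessels first, expecting one centreline and one junction per fork. A model trained on other image types can trace a thick vessel as a mesh, inflating branch counts severalfold while length still agrees. Yours may not, but if it does, add wide vessels to the training set or count branches by hand. Then freeze the pipeline, rerun both old cohorts and confirm that the effect holds.

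For the stage, make a holder that seats the chamber in one orientation, and save field coordinates relative to two permanent landmarks. Your microscope software may already do this, and Micro-Manager is free if it supports your hardware. Keep the first session's images on screen for fine adjustment, and leave acquisition settings unchanged.

Before starting, have the technician and yourself independently correct the same 20 images, then divide the animals so that each of you handles every group.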